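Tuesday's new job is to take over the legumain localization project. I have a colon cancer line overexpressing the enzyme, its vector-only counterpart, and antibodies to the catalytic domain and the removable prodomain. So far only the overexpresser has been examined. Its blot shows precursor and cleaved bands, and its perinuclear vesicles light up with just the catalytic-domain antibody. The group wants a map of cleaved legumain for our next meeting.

I could subtract one channel from the other, but that treats an unseen prodomain as an absent one. A fold or bound partner could hide it in those vesicles, potentially producing the entire pattern. Would I see the same vesicles without cleavage?

My first task is therefore a reducing blot of the vector-only line. I need precursor present and cleaved bands undetectable. I can't assume an inhibitor would achieve that.

If the line passes, I'll stain and image three independent cultures of each line identically. For both antibodies I'll take 100 × SD / mean over the nucleus-free cytoplasm in summed stacks, plus Pearson's correlation with LAMP1 through the volume.

If the antibodies diverge there too, or I find no suitable control, my slide will say "cleaved legumain, masked precursor, or both." If they diverge only where cleavage occurs, I'll seek confirmation from a vesicle-fraction blot.

I won't claim to have proved masking, since the evidence for it is slim and blots miss traces. I also need knockout staining and a check that both antibodies recognize endogenous and introduced legumain.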